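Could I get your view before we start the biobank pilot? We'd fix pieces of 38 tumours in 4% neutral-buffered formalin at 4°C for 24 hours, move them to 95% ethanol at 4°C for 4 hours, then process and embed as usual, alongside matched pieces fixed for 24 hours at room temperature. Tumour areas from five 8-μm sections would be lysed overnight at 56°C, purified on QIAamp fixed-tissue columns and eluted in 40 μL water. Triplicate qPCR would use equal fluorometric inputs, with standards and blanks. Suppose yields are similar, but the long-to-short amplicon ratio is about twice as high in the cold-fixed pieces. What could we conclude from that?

Let's begin with what the ratio measures. A long amplicon needs a longer stretch free of breaks and polymerase-blocking formalin damage than a short one does. With matched tumours and equal inputs, a higher ratio points to more usable long template.

Could purity mimic that? If the two processes left different amounts of protein or solvent, inhibition might penalise the long assay more. We would need about one cycle of extra delay in the long assay relative to the short, consistently in the room-temperature arm. Yet both arms pass through the same later processing, overnight digestion and column washes, and inhibition shared by both assays cancels in the ratio. That makes carryover an unlikely explanation, and diluting a few extracts would readily check it.

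We should also consider what gets the credit. The cold arm changes both the fixation temperature and the first ethanol step. Cold slows nucleases and formaldehyde chemistry, so lighter fixation may be part of the benefit. That is still a real gain in amplifiable DNA, although we cannot divide it between the two steps or between fewer breaks and fewer adducts.

We could therefore conclude that the cold fixation and ethanol protocol preserves amplifiable DNA better than room-temperature fixation, giving about twice the relative amount of long template at these amplicon sizes with no evident loss of yield. That does not mean fragments are twice as long, and morphology and immunostaining would need their own assessment before routine adoption. The pilot is sound as planned.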